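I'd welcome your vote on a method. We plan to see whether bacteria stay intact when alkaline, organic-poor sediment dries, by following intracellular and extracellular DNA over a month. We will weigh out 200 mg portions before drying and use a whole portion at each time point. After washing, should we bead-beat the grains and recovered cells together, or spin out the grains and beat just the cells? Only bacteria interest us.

Changing water content would normally confuse the counts per gram, but weighing the portions beforehand removes that problem.

What matters more is that, although both fractions meet the solids during washing, only one could meet them again in the bead tube. When a step exposes one side of a ratio to an extra loss, the ratio shifts without any change in the sample. Particles can impose such a loss, maybe by holding newly freed molecules or by keeping cells from breaking, though the cause is not known for certain.

Your extracellular DNA leaves in the washes, while under the first option the intracellular DNA must get past the grains. A shortfall there would make the population look more ruptured than it is, and could leave too little signal to follow a decline.

I vote for the second option as a starting point. Even this small amount of sediment can take away more intracellular DNA than its attached bacteria add. Use three phosphate washes with 500×g spins, then 10,000×g for 30 minutes, and lyse only the resulting pellet.

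Don't take that on faith: soil and sludge can go the other way, and other groups get mixed results. Spike both wet and dried replicates with gram-positive and gram-negative cells just before extraction, and compare pellet, grains and both in unchanged buffers. Measure native 16S too, in case drying makes cells harder to detach. If combining lowers recovery but the grains retain many native cells, extract the two separately and sum the counts.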